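A RhoA assay is meant to tell you how active this contraction regulator is in a culture. In kidney cells lacking Rac1, however, the excess arises just before division, and cells at other stages mask it unless that stage is sampled separately.

Likewise, whole-cell assays miss the protein DLC1 suppressing Rho at the base of vessel-lining cells, because Rho remains active elsewhere. Imaging the base reveals it. Any total can hide a change restricted to one of its ingredients.

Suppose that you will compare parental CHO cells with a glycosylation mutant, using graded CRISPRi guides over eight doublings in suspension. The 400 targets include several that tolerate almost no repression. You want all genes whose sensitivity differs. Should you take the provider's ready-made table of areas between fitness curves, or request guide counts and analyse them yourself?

Area is a total too. For intolerant genes, weak guides correspond to the revealing stage or membrane, while stronger guides probably exhaust both lines alike. The table could therefore list a heightened sensitivity as unchanged. This occurs in bacteria, and checking for it in CHO cells requires the counts, so request them.

1. Plot fitness against predicted strength, looking for curves that separate only with weak guides.
2. Fit every gene with a free intercept, keeping flat, depleted curves.
3. Calculate both area and the difference in fitted fitness at zero strength, with 95% intervals.
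4. Confirm that several weak guides support each intercept hit.
5. Report the union of both hit lists.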